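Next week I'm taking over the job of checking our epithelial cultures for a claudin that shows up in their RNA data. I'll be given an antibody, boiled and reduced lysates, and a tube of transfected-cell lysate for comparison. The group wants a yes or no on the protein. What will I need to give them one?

My first instinct is to look beside the transfected band. But that tube only shows me that the antibody recognizes the claudin. The endogenous protein can run several times higher, so a blank at the expected size would not mean no.

I need cultures with two independent shRNAs, one each, plus a non-silencing control, all equally confluent and differentiated. I'll keep the membrane in one piece and image everything from about 15 to 250 kDa. If a band falls with both knockdowns, wherever it sits, I'll tell the group yes.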